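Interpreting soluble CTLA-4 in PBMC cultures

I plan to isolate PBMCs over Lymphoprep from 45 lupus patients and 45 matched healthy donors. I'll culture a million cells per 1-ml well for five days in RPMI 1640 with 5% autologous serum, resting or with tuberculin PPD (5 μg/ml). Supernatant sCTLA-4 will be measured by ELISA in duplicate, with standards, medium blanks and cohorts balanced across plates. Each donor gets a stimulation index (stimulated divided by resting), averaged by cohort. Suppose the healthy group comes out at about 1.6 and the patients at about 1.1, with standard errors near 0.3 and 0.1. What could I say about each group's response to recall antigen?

I'll trace the sCTLA-4 from its sources. Some arrives in the autologous serum, which ordinary medium blanks miss. It is diluted twentyfold, but if lupus sera carry much more, it could pull patients' ratios towards one. The cells then add their own, while some binds CD80 and CD86 and never reaches the ELISA. So I'm measuring net accumulation, which is only an indirect readout of antigen recall.

Then I divide by the resting value, where a small denominator can produce a huge ratio. Is that happening? With 45 donors, a standard error of 0.3 means a standard deviation of about 2.0, exceeding the mean of a quantity that cannot be negative. That implies strong skew. Forty donors at 1.0 and five at 6.4 would give almost exactly this summary, and a rough lognormal estimate puts both cohorts' medians near one.

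So I couldn't say that healthy donors generally respond while patients don't. The likeliest reading is little change in most donors of either group, with a few high healthy ratios. The group difference is only about 1.6 standard errors. I'd plot paired concentrations, analyse log ratios, check the extremes against the quantification limit and measure serum-only wells. Judging recall itself needs proliferation or interferon-γ, alongside BCG history.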